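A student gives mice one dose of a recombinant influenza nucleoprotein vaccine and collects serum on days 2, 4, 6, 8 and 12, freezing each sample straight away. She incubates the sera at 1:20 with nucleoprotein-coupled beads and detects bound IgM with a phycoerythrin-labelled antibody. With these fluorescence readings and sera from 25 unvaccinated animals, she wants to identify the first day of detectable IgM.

Write signal as B + fA, where B is background, A is unobstructed antibody signal and f is the fraction detected. Active complement can push f to roughly 0.1–0.5. Large A still clears the cutoff, but small A fails, delaying apparent onset. Dilution raises f while shrinking A, which suits abundant IgG but not scarce IgM.

Instead, raise f by heating serum at 56°C for 30 minutes, then test at 1:20. Because B can rise too, use the mean plus three standard deviations of identically heated negatives. Findings elsewhere are inconsistent, so verify improved separation with paired unheated aliquots.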